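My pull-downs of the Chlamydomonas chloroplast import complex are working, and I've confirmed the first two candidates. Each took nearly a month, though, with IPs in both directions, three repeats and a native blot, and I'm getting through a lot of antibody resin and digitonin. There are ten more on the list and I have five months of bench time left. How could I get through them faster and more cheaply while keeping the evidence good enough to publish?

I'd drop routine reverse IPs and screen all ten together by quantitative mass spectrometry. Real subunits can co-precipitate in only one direction, so reproducible native comigration plus a specific IP either way is good evidence. This varies between complexes, so check that your two confirmed partners pass.

1. In month one, prepare four independent bait IPs and four matched controls, ideally an untagged strain if your bait is tagged. Run label-free quantification, with your confirmed partners as positive controls. Skip this if your list already comes from replicated, controlled data.
2. Order any antibodies or start tagging now, since these will be the slowest steps.
3. In month two, run digitonin extract on a blue native gel and send slices for mass spectrometry. Comigration with the bait should lead your decision, but is provisional without the IP.
4. Spend months three and four on native blots of the best hits, in parallel from the same three preparations, with an untagged control because tag antibodies can give complex-sized bands. Detergent can strip a subunit from an otherwise assembled complex, so try less digitonin before retagging or excluding a missing candidate. If it still only co-precipitates, call it associated. Keep month five for repeats.

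To save reagents, solubilise a concentrated membrane fraction in a small volume, try 10 to 20 µl of beads per IP, and wash in 0.1% digitonin. GDN can be more economical, but check that it preserves your confirmed interactions first.

If mass spectrometry is unaffordable, probe each bait eluate for several candidates by cutting the membrane by size. Either way, include an abundant unrelated membrane protein, such as LHCII, as a specificity control.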